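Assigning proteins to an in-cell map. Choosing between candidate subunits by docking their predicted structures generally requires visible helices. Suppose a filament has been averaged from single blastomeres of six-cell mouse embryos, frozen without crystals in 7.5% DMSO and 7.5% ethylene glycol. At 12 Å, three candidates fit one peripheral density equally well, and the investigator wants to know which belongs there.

Sharper density requires accurate alignment, so first recover the contrast lost to unnecessary cryoprotectant. Ice inspection cannot detect this loss. Although whole embryos take 7.5% of each additive, well-spaced 6/8-cell blastomeres vitrify consistently when plunged in 2.33%, roughly a third as much. At 1.75%, they vitrify only partly. Bracket 2.33% on your equipment, choose the weakest mixture that reliably stays vitreous, and collect again before docking. How much resolution this alone adds is uncertain, so compare contrast at equal thickness and defocus, and confirm that helices appear before naming a subunit.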